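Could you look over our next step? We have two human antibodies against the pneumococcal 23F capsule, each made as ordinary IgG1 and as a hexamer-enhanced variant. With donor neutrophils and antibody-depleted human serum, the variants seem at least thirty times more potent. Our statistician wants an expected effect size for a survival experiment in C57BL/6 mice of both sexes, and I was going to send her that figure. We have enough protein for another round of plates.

Please spend that protein on a comparison in C57BL/6 serum before sending her anything. Your figure belongs to human complement. Ordinary IgG1 can be far more useful in a mouse than human serum suggests, so a gap this large might amount to only a few fold in animals.

**Set up two sera.** Use 2.5% C57BL/6 serum and 2.5% pooled human serum lacking IgG and IgM. That little mouse serum can support your donor neutrophils. Go higher only if the positive control is scarcely above background.

**Control each one separately.** Test all four antibodies in a portion held at 56°C for 30 minutes, which should remove complement-dependent uptake. Also include antibody-free and irrelevant-IgG1 reactions.

**Run the curves.** Check that each variant binds like its parent, then make twofold series starting near 8 µg/mL. Coat the fluorescently labeled challenge strain for 20 minutes at 37°C. Shake for 30 minutes with one neutrophil for every ten bacteria, then fix. Confirm ingestion by confocal imaging.

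**Calculate the advantage in each serum.** At a shared level of mean neutrophil fluorescence, it equals parent concentration divided by variant concentration. State it as "greater than" when the parent falls short throughout. Look at raw signals, because scaling to the parent hides whether it improved.

**Select the pair.** Let mouse serum guide the animal work and human serum guide clinical expectations, preferring activity in both. Retest finalists in 5% normal human serum to include natural antibodies.

**Brief your statistician.** If the mouse ratio is smaller, she should plan for a smaller effect, probably still favoring the variant. Include the parent at the same dose and at about three times that dose. Record bacteremia and survival, as lung burden at 24 hours may be uninformative. Analyze by sex, since protection can be weaker in males.

Tell her that the evidence is limited to one antibody lineage and protection in one mouse strain. The ratio is not a validated dose predictor, and the two parent groups will test whether it pointed the right way.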